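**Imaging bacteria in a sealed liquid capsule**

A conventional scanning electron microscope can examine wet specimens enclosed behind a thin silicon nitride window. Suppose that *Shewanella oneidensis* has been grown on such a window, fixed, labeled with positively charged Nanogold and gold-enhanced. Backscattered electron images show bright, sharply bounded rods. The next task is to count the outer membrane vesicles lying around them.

Counterstain the membranes before counting. Enhanced gold outlines cells but leaves vesicles faint, probably because such small surfaces collect too little metal.

Working in a fume hood, rinse with 0.15 M cacodylate containing 2 mM calcium chloride (pH 7.4). Apply 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes), washing with water after each. This loads the lipid itself with metal. Evidence is limited, so verify visibility in your capsule using purified vesicles.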